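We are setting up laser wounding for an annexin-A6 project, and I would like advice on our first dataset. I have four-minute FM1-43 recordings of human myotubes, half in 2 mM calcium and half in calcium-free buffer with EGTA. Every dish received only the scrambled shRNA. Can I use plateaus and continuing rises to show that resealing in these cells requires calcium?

Yes, score the curves as usual and compare the fraction reaching a low plateau in each buffer. Trouble comes with partial annexin depletion, when uneven leftover protein probably explains why roughly half the traces can be unreadable. That calls for locating cells on a grid and counting losses an hour later, with shRNA added after differentiation begins so that fusion proceeds. Your cells carry only a scrambled hairpin, so nothing is depleted and dye kinetics should suffice. Results vary among labs, so plot individual traces to confirm that your conditions separate.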